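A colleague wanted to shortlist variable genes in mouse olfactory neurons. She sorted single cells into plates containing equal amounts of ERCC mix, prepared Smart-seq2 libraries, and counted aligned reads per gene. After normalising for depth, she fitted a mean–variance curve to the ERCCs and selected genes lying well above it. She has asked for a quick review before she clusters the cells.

Keep the fitted curve. These are plate-based read counts, in which one molecule can be counted many times after amplification, so technical variance really does exceed Poisson.

Dropping spike-ins for a calculated Poisson baseline applies to droplet UMI data, where ERCCs can overstate the noise of endogenous genes. Even there, reports differ, and a uniform RNA control is worth running. Applied to her reads, that baseline would flag amplification noise as biology.

She should confirm that the curve follows the ERCCs across her candidates' expression range, then cluster as planned.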